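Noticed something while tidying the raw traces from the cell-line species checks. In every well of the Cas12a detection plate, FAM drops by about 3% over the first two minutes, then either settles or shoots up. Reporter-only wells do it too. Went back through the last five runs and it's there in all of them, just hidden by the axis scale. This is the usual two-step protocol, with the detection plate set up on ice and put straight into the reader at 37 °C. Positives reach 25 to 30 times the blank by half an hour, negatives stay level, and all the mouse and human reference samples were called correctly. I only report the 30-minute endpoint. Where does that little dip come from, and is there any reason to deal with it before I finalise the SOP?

The dip is almost certainly the plate warming from ice to 37 °C, and it doesn't need fixing. FAM fluoresces a little less as it warms, and if your buffer is Tris-based, its pH also falls with temperature, which dims FAM slightly more. Two minutes is about right for small wells to equilibrate.

Seeing it in reporter-only wells shows that it doesn't depend on Cas12a or the samples. Once the temperature settles, negatives stay level and cleavage takes over in the positives. An early 3% shift shared by every well has no bearing on a 25 to 30-fold difference at half an hour.

I'd finalise the SOP with the method unchanged, keeping the setup on ice because it limits cleavage while you load. Specify that timing starts when the plate enters the prewarmed reader and that samples are compared with the same plate's blank at 30 minutes.

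To save the next person wondering, you could add: "A fall in fluorescence of a few percent during the first two minutes is expected as the plate warms and requires no action." If you ever report initial rates, just leave the first three minutes out of the fit.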